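Dear student,

A protein's functions share parts, so removing one can damage another. ATG2A bridges membranes and carries lipids across. Mutants made to stop the carrying may also bridge badly, on limited evidence, so their defects cannot all be assigned to lipid traffic.

Similarly, a mutation that stops ATP hydrolysis in yeast's origin recognition complex also weakens its grip on DNA in demanding assays. Hydrolysis then gets credit that belongs to binding.

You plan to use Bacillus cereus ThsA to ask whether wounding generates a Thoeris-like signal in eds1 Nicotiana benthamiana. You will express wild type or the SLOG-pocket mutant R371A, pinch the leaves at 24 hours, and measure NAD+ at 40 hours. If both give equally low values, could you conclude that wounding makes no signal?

You too would be assuming a clean loss where there may be a double one. Sensing is your equivalent of transfer or hydrolysis, and the second function is probably keeping the NADase switched off. Here, however, the damage raises activity: R371A consumes NAD+ unprompted and later kills the tissue. Equal values could therefore mean that a real wound signal had brought wild type up to the mutant's activity, and you would discard your discovery.

Regard any pocket mutant as potentially autoactive until you have compared it with wild type in unstimulated leaves, at similar protein levels. For your question, compare wild-type ThsA in wounded and unwounded leaves, and repeat with catalytically dead N112A to reveal any NAD+ loss from wounding itself.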